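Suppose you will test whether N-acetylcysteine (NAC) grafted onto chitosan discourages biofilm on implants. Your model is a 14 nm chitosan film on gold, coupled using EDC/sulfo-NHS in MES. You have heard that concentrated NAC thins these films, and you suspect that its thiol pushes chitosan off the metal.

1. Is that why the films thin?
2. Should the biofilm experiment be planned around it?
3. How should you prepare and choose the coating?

**Answer 1.** It might be, but the cause has not been established. NAC could instead acidify the bath, dissolve some chitosan and then bind the uncovered gold. The thinning itself does happen: at 8–20 mg/mL NAC, these films end up thinner than they do in buffer alone.

**Answer 2.** Yes. At 12–20 mg/mL, X-ray photoelectron spectroscopy (XPS) shows much more gold and several times the sulfur seen at 4 mg/mL, with roughly half of it bound to the metal. That likely reflects partial loss of chitosan. If you chose the sample richest in sulfur, you would grow bacteria on a damaged coating and could wrongly credit any difference to grafted NAC.

**Answer 3.** Establish that the film is intact before comparing loading.

1. Couple 4 mg/mL NAC with 0.2 M EDC and 0.05 M sulfo-NHS in 0.1 M MES, pH 6.5, for 1 h at 37 °C. Expect only about 0.4 atomic percent sulfur.
2. Treat companion films with buffer alone and with EDC/sulfo-NHS alone. The reagents add about 3 nm, which could conceal some loss.
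3. Measure thickness by ellipsometry, and reject anything thinner than the buffer control. This step is essential because at 8 mg/mL the film thins with no sulfur jump or gold-bound sulfur.
4. Reject films with an XPS peak at 162 eV or clearly more gold than the trace in low-NAC films.
5. Compare the survivors by free thiol at 164–165 eV, leaving out MES residue near 168 eV.

If you need more NAC, it is worth trying 16 mg/mL while measuring the complete mixture's pH and holding it at 6.5 all hour. If that film passes the same checks, repeat the concentration series under pH control. If it fails, run the biofilm assay on the 4 mg/mL coating.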